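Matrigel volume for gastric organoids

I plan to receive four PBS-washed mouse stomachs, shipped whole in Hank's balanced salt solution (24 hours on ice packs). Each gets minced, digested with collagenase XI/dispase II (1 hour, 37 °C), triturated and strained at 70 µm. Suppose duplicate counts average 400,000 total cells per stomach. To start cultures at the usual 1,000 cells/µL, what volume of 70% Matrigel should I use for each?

The cells pass through shipping, digestion, straining, counting and pelleting before reaching the gel, and a loss affects the calculation only if the count fails to reflect it.

During shipping, the tissue has no blood supply, so some cells will die. Those that disintegrate never enter the count, while intact dead cells could inflate it. However, cooling greatly slows metabolism and digestive enzyme activity, washing removes much of the luminal acid and pepsin, and the thin mouse stomach wall chills quickly. Gastric tissue generally retains organoid-forming cells after a day in cold buffer. At an illustrative viability of 80 to 90%, the culture would start with 800 to 900 live cells/µL, which is well within a workable range. Something like half the counted cells would have to be dead to justify a substantially different volume, and that is unlikely if the shipment stays cold without freezing. Trypan blue in the counting aliquot would reveal an unusually bad shipment.

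Digestion and straining leave behind muscle, connective tissue and incompletely dissociated glands. These losses may be considerable, but they occur before the count and are already reflected in the 400,000. The filtrate includes stromal and differentiated cells that will never form organoids, but that is also true of the crude preparations for which a total-cell seeding density is normally used. The final spin should lose only a modest further fraction, so neither point calls for a correction.

The volume is therefore 400,000 cells divided by 1,000 cells/µL, or 400 µL of 70% Matrigel per stomach. That is 280 µL of Matrigel plus 120 µL of cold medium, with the cells pelleted and the supernatant removed before resuspension on ice. Each stomach gives, for example, eight 50 µL domes. All four need 1.6 mL, containing 1.12 mL of Matrigel, plus a little extra for pipetting loss.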